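In a purified yeast AAA-ATPase, adding ADP during purification changes mutant phenotypes. It is therefore unsafe to purify everything in one buffer, supply ATP in the assay, and attribute any difference from wild type, or lack of one, to the mutation alone. A variant can fail to bind or respond to substrate when purified without nucleotide, yet do both when purified with ADP. Normal basal activity can also conceal an elevation that appears only after purification with ADP. Five minutes with 1 mM ATP does not erase the binding difference.

Purify wild type and every variant both without nucleotide and with 1 mM ADP in all purification buffers. Compare each mutant with identically purified wild type, since purification with ADP also lowers the wild-type binding signal. This doubles the purifications and exposes condition-dependent phenotypes, though it does not tell you which preparation represents the cell.

For each preparation, measure basal and substrate-stimulated ATPase activity, using at least two biological replicates in triplicate. Also measure substrate binding and dissociation, for example by surface plasmon resonance with 1 mM ATP in the preincubation and running buffer. This separates unstimulated mutants that cannot bind from those that bind but fail to release.

Nucleotide state governs AAA-ATPase conformation and assembly, but the cause of these differences is unknown. ADP may stay bound and resist displacement by ATP, fragile variants may misfold without nucleotide, or carried-over ADP may act during the assay. Purifying both ways reveals the discrepancy whichever is right.

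The effect is established in vitro for yeast Drg1 and its N-domain variants, with the substrate fragment Rlp24C. Other AAA-ATPases such as p97 or Cdc48, other ADP concentrations, purification with ATP and longer ATP incubations are untested, so treat purification history as an open variable there.

To check a different system, compare both preparations of wild type and each variant you will draw conclusions about, including those that look normal. Some defects persist in both preparations, so one unchanged mutant does not clear the others.

By default, purify wild type and every variant with and without ADP, compare within each condition, and report each phenotype together with the purification condition that produced it.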